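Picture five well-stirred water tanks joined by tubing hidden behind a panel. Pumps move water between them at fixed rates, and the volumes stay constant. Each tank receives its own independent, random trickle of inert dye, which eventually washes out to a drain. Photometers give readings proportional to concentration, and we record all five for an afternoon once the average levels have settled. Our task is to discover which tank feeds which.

Now, when would partial directed coherence mislead us? Nonlinear couplings can make it invent links throughout a network, and surrogate tests may pass them. Here, however, the flows are fixed, so doubling the dye upstream doubles the amount delivered. This is a linear system driven by noise, which suits the measure well. We fit a multivariate autoregressive model, choose its order by the Bayesian information criterion, and test each link against at least 100 phase-randomised surrogates. Experience with these measures varies between laboratories, so check your answer afterwards by opening the panel.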